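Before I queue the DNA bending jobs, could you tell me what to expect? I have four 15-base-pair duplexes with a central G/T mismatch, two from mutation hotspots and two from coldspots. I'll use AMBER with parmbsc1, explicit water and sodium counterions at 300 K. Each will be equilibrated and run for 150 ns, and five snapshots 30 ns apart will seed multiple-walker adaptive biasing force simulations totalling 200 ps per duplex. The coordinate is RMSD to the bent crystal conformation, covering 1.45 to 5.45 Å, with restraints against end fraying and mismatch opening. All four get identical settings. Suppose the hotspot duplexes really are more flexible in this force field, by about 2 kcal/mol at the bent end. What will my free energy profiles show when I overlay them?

The number I keep returning to is 200 ps, which gives each of five walkers only 40 ps. Adaptive biasing force assumes that everything outside the chosen coordinate equilibrates while the mean force accumulates. A small solute with fast relaxation can satisfy that quickly. Mismatched DNA cannot: bending takes roughly hundreds of picoseconds to nanoseconds, and backbone substates and sodium ions can take longer still.

The 150 ns equilibration supplies good starting structures, but probably none near the sharply bent target. Walkers will either leave that end unvisited or be dragged there, recording friction and unrelaxed strain as free energy. Errors would need to be well below 2 kcal/mol, and I expect several or more. Identical settings won't cancel errors that depend on each starting snapshot.

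I therefore expect ragged or incomplete profiles, probably too steep where bending was forced, with no reliable separation of hotspots from coldspots despite the real difference. Any apparent ordering could reverse with new seeds.

Before queuing, I would check whether 200 ps was meant to be 200 ns. That is a reasonable starting budget per duplex, extended until walkers cross the range repeatedly and independent runs agree within roughly 0.5 kcal/mol.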